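One measured coordinate can't separate molecules that happen to agree on it. That seems to be the thread in today's reading.

First came proteins secreted by yeast. Proteases shorten them while added sugars retard them on gels, so a high band that looks complete may be a mere piece. Sequencing its start can expose the loss.

Then came water testing for a minor form of microcystin. Its isomers can match it in mass and retention time, and they swell its peak unnoticed until someone monitors fragments that differ between them.

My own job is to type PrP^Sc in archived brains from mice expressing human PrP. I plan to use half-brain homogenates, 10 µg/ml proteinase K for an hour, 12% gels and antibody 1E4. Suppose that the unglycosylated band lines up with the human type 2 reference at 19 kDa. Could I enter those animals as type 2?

Alignment would be my only evidence, and a related fragment could align just as well. My band would be like the apparently pure microcystin peak or the apparently complete protein, although the chemistry differs. In a few human brains, mild digestion with 1E4 detection makes type 1 look like 19 kDa, and protease-sensitive abnormal PrP can do likewise. Probably 1E4 favors a short fragment with little resistance. I couldn't have guessed that less cutting would give a smaller band. For mice it's only a suspicion, but I could be overcalling type 2.

So that blot would leave the type undetermined. I'll run 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, with both human types and uninfected mouse brain, and probe with 3F4 as well. If the human effect carries over, a false 19 kDa band should fade or yield to 21 kDa. I'll enter type 2 only if it persists with both antibodies where the controls read correctly, probably at 50 µg/ml and above.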